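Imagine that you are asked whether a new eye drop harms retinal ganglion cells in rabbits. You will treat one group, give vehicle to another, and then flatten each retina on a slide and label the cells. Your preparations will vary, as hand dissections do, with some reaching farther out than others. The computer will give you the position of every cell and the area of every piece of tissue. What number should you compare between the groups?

Ganglion cells are spread unevenly across the retina, so their average density depends on which parts reach the slide. In the rat, central and mid-peripheral retina is roughly three to six times as dense as the edge. Leave some edge behind, and cells per square millimetre goes up although every cell was counted correctly. Dividing by each mount's own area does not remove that effect.

Rabbits have a different pattern, with a visual streak, and whether the rat approach exposes real cell loss in them is unsettled. It is still your starting point. Record which way is superior during dissection. Put all the optic discs at one origin, rotate the maps to match, and close the relief cuts digitally. Then find the territory that every mount contains, and average each animal's density over that territory alone.

This assumes equally sized retinas, so plot the areas by group and look at the rims. Small mounts with a complete ora serrata should send you to total counts. Where coverage is what differs, compare the common territory, and show the whole-mount figures next to it.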